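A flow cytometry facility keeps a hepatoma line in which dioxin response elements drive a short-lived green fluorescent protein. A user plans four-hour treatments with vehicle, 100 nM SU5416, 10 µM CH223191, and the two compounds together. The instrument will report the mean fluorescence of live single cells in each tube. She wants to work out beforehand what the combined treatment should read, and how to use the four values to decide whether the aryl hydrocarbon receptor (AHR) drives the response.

Fluorescence arises when a ligand activates AHR, the receptor pairs with ARNT, and the complex drives reporter transcription. Each reading is therefore a baseline plus an induced signal.

Let V be vehicle and B be antagonist alone. Agonist alone reads A = V + S, where S is the induced signal. The combination reads C = B + rS, where r is the fraction retained. Eliminating S gives r = (C − B) / (A − V).

It is tempting to set r near zero because the antagonist is in hundredfold excess. However, even simple competition depends on each concentration relative to its binding affinity. SU5416 competes for AHR at around 2 nM, so 100 nM may be saturating. CH223191 also blocks some ligands much better than others, and SU5416 largely escapes it. Expect C close to A, taking r of 0.8 to 1 as a planning guess. Changing the detector does not change the receptor's behavior.

Support comes only from short hepatoma assays, the mechanism is unsettled, and labs report mixed outcomes, so measure r yourself.

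1. Run a time course and dose-response curve, since the SU5416 response can fade by 24 hours.

2. Titrate CH223191 against fixed SU5416, with 1 nM TCDD in parallel. If TCDD escapes too, troubleshoot.

3. Titrate SU5416 with and without 10 µM antagonist, going below its EC50. Inhibition only at low doses suggests that high doses outcompete the antagonist. Little shift anywhere suggests ligand selectivity.

4. Report r with a confidence interval. Detecting a difference takes about 16 × (SD / difference)² independent cultures per group, for 80% power at 5% significance.

5. If r stays high, compare AHR-deficient with receptor-restored cells, and confirm in ARNT-deficient cells.

The last step answers her question. SU5416 requires both proteins, so S should vanish without them even when r is near one.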